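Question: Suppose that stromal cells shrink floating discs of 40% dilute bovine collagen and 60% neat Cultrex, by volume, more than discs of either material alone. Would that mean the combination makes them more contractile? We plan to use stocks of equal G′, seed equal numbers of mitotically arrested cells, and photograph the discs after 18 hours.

Best answer: Unequal proliferation is the standard objection, but your cells can't divide. I'd look instead at how the two solids must share one volume, leaving each more sparse. Sparse networks lose rigidity out of proportion to their dilution, and deform further under the same force.

Your mixed disc keeps just two-fifths of its collagen, so unchanged cells could shrink it more and appear stronger.

When dilute oligomeric collagen is blended with equally stiff Matrigel, G′ is maintained around 25% Matrigel but undershoots both pure gels at 50–75%, probably through dilution and loss of fibril links. Your products differ, but 60% is reason to suspect the same. Test at least three cell-free gels per condition, using one extract lot, with 30 minutes at 37 °C on the rheometer and readings at 1 Hz and 1% strain. If the blend is softer, don't report its extra shrinkage as greater contractility.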